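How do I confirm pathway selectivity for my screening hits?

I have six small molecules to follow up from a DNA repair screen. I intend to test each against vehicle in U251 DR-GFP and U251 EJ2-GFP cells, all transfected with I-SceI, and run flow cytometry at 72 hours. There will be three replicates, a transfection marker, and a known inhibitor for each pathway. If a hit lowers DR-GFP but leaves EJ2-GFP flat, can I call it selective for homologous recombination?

Your selectivity claim would rest on a signal that fails to fall, yet every well containing a hit also contains I-SceI. You therefore cannot see whether a hit makes the cells green on its own.

Birabresib does exactly that in U251 EJ2-GFP cells, giving robust fluorescence at 72 hours without nuclease. With I-SceI it produces the pattern you describe, lowering DR-GFP but not EJ2-GFP, although it strongly lowers the microhomology-mediated end joining signal from pre-cut plasmids. Whether it inhibits that pathway in chromosomes remains unresolved, since added background can offset a real decrease.

Replicates and transfection normalization leave such background in place, and your known inhibitors cannot reveal what a different molecule does. Here is what I would do:

1. Add a no-nuclease sample for all six hits in both lines, with no-nuclease vehicle samples beside them.
2. Treat these at the assay dose for the same 72 hours, and measure the percentage of GFP-positive cells.
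3. Read these samples first. Wherever a hit leaves background unchanged, interpret the I-SceI comparison normally.
4. Wherever the rise is sizable relative to that line's usual I-SceI-induced signal, consider the readout confounded. Decide separately for each reporter.
5. For confounded cases, use pre-cut, non-replicating reporter plasmids. Pretreat for 2 hours, transfect, and read by flow cytometry 24 hours later, a schedule that works in U251.
6. Normalize to a transfection marker and to plasmids encoding the wild-type fluorescent proteins, transfected in parallel under each treatment. This accounts for drug effects on transfection and expression.

Plasmids lack native chromosomal context, so describe those results as plasmid repair. Use a flat EJ2-GFP result as evidence of selectivity only for hits whose no-nuclease samples look like vehicle.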